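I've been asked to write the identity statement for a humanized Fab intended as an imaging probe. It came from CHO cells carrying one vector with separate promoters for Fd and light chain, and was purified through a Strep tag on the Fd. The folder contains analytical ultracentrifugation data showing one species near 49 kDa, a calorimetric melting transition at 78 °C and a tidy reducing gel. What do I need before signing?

Ordinarily I'd accept matching size and stability, but two Fd chains joined together could pass both tests. Some humanized heavy chains slip past BiP as homodimers, and sharing a vector with light chain doesn't force correct pairing. I need non-reduced intact LC-MS. I'll calculate Fd–light, Fd–Fd and light–light masses, take off 2 Da per disulfide, include modifications and look for each. Merely detecting light chain wouldn't exclude a mixture. Until that spectrum arrives, I can only write that this is Fab, Fd homodimer or both.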